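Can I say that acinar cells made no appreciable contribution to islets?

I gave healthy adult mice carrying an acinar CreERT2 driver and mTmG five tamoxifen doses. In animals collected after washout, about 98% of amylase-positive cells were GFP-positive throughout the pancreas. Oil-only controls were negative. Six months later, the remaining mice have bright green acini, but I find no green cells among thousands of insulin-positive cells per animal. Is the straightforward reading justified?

Yes, it is. A negative trace becomes misleading when limited Cre activity switches the reporter in only a small share of the starting population. This is common after a single brief pulse, when even two Rosa26 reporters can differ more than tenfold in how many cells they mark. A real descendant population can then look blank beside brilliantly labeled neighbors, and you would need to compare reporters before ruling it out.

Your baseline count settles that concern. With about 98% of acinar cells already green, recombination is close to saturation. Another reporter could add almost nothing, so there is no reason to breed one in. If acinar cells were supplying appreciable numbers of beta cells, you would expect those beta cells to be green.

Go ahead with the usual analysis. Divide GFP-positive, insulin-positive cells by all insulin-positive cells for each mouse, and give the numbers of cells and animals scored. State that acinar cells made no detectable contribution to beta cells over six months in healthy adults. The claim should not extend to injury or to events too rare for your sampling.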